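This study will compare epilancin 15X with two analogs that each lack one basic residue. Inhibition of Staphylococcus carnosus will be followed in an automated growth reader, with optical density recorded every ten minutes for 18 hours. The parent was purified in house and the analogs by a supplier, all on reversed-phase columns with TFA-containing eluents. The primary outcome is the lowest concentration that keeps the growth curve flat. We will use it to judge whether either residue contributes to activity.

The simplest approach would be to reconstitute the powders in water and adjust concentrations for counterion weight. That adjustment leaves trifluoroacetate in the sample, where it can reduce apparent potency without itself altering growth. Unequal residues of it could therefore pass for structural effects, and a peptide-free trifluoroacetate control would not expose the problem.

The primary analysis will include only material converted to chloride by an identical procedure. Every lot will undergo a minimum of three cycles of dissolution in 2 mM HCl, freezing and overnight lyophilization. Each cycle will use two equivalents of acid, for which the volume in mL equals µmol of peptide multiplied by the number of basic groups. Aqueous stocks will be made and quantified afterward. Ion chromatography will verify removal, and mass spectrometry will verify integrity.

Because evidence beyond the parent compound is limited, a secondary analysis will compare original and converted salts in replicate, equimolar series. An isolated shift of one twofold dilution will be treated as assay variation. Any unexpectedly weak analog will have its exchange reviewed before structural interpretation.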